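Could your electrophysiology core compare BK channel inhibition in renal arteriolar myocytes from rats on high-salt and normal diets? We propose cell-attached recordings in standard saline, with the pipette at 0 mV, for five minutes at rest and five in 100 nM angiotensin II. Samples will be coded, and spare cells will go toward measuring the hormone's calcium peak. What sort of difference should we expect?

Both groups would be tested with almost no demand on the machinery you're comparing, and differences in capacity tend to stay hidden until there is work to do. Cells depleted of the export protein SEC23A, for instance, ship light cargo loads almost normally and fall behind under heavy ones, probably because a related protein covers modest needs.

For a pathway that restrains BK channels, the workload is calcium-driven opening. Resting patches have very little, and the hormone's calcium peak works against whatever restraint it applies. Your normal-diet group will probably show no inhibition, so even a diet that abolished the pathway could seem harmless.

We suggest holding calcium high beforehand, using 1 µM ionomycin in saline with 1.8 mM CaCl2. This supplies openings, forestalls a further calcium rise, and preserves signaling that calcium removal might silence. Once activity is steady, we would add the hormone on top and report 1 − NPo(both)/NPo(ionomycin), where NPo measures channel activity. Please send enough cells from each diet for vehicle controls and for imaging to confirm that calcium stays level.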